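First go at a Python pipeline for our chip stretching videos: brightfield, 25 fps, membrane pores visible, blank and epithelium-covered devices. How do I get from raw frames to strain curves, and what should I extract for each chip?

I'd track the pores and fit one affine transform per frame, which separates stretch from drift and averages out noise. OpenCV, NumPy, SciPy and pandas cover everything.

Load frames as greyscale, check the timestamps, and crop to the central membrane, excluding the walls. Make a reference from the median of several resting frames, recorded with lines connected and flow running. Flatten the illumination by dividing by a heavily blurred copy.

Find pores with cv2.goodFeaturesToTrack and follow them using cv2.calcOpticalFlowPyrLK, starting with a 21-pixel window. Match each frame to the reference, using the previous positions as the initial guess. This limits both drift and jumps to identical neighbouring pores. Discard points whose forward and backward tracks disagree by more than about half a pixel.

Fit cv2.estimateAffine2D with RANSAC, avoiding the partial version, which forces equal scaling in both directions. With stretch along x, engineering strain is the top-left matrix element minus one, provided rotation is small. Otherwise, use scipy.linalg.polar to remove rotation first. Find cycles with scipy.signal.find_peaks, and smooth over no more than about five frames.

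For each chip, save the full curve, amplitude, baseline, transverse strain, frequency, 10 to 90% rise and release times, and cycle-to-cycle variation over at least ten cycles. Keep the fit residual and fraction of points retained as quality checks. At 25 fps, transitions shorter than about 0.2 seconds are poorly resolved. If you log pressure, add strain per kPa and phase lag. Treat chips as your replicates, ideally comparing each before and after seeding.

Also extract the recoil time constant, since mature epithelium can slow recoil without changing held strain, making it a possible readout of tissue integrity. Hold the stretch until steady, vent abruptly and film for at least five seconds. Fit strain = rest + A*exp(-t/tau) after any instant jump with scipy.optimize.curve_fit, and inspect the residuals. The effect doesn't appear in every setup, so check that covered and cell-free chips on identical tubing differ by more than the scatter between releases and chips.

Get blanks working first, because on covered chips the tracker may follow cells instead of pores. Overlay the points on the video to check. If pores are obscured, try correlating larger patches, and label the result as tissue strain.

Before batch processing, confirm that a motionless video gives near zero, a digitally stretched frame returns your imposed 10%, and one real peak matches a manual measurement in Fiji.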